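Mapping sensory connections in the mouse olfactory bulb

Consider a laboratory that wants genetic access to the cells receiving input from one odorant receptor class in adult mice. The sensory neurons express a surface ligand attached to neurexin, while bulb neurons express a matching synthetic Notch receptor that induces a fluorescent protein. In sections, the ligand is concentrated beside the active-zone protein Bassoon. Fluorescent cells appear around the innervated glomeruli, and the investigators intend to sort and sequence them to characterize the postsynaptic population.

Sorting at this stage could produce a profile of true targets mixed with mere neighbors. In flies, neurexin-directed ligands can label neurons of other glomeruli despite clear presynaptic enrichment. The likely reason is that residual ligand signals wherever membranes meet, which Bassoon staining cannot exclude.

The targeting domain should be chosen by whether it spares cells known to be unconnected. Adult mitral cells are useful for this, because each typically sends its primary dendrite into a single glomerulus. Restrict the receptor to mitral cells across the bulb, use a membrane-bound reporter, and follow each labeled primary dendrite to its tuft. Count the cells ending outside donor glomeruli, and discard any ligand for which this number exceeds that in animals without the ligand driver. Check also that expected partners are labeled, staining for receptor where they are missing.

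Synaptobrevin and syndecan fusions are sensible first candidates. Their support comes from a few fly glomeruli, however, and laboratories have not all agreed, so each needs this test in mice at the intended dose. Newly identified connections still require electron microscopy or paired recordings.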